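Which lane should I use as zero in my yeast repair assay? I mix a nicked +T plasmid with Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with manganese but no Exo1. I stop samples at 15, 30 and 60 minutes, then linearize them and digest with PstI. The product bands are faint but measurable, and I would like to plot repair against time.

Those bands arise from restored sites, but also from unrepaired ones where PstI nicks the insertion-free strand opposite a nearby Mlh1-Pms1 nick. Your zero must preserve that second route, so omit only polymerase at each time point, keeping Msh2-Msh6 and everything else.

Calculate 100 × fragments / (fragments + full-length linear DNA), subtract the matching zero, and report both raw values.

Don't subtract a lane lacking Msh2-Msh6. It loses the nicks and can overstate background by freeing polymerase δ to displace strands. Test mispair dependence with binding-defective Msh2-Msh6(F337A), which still restrains displacement.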